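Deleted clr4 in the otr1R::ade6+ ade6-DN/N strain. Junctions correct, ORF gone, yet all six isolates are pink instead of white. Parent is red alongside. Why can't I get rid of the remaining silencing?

There probably isn't any silencing left to remove. Clr4 is the only H3K9 methyltransferase in fission yeast, and pink is the expected color for clr4∆ with ade6-DN/N. The native ade6 allele affects the color, and the familiar nearly white clr4∆ is typical of ade6-M210. The shade varies between labs, so check it with the controls below, then use your pink as the fully derepressed standard.

Two other things could deepen the color:

1. The plates may exaggerate a small shortfall in Ade6. Very low adenine, long incubation and refrigeration all deepen color. Try fresh plates with 10, 15 and 20 mg/L adenine, score after three to four days at 30 to 32 °C, and keep whichever best separates mutant from parent.
2. Less likely, the parent may carry a weakened reporter or another partial adenine defect. If the controls suggest this, sequence the reporter, then backcross or remake the deletion in a trusted stock.

To check, spot your isolates, the parent, a true ade6+ strain and, ideally, an established clr4∆ reporter strain that also carries ade6-DN/N on low-adenine and adenine-free plates. Color and growth matching the established mutant mean yours are ready to use. A tinted ade6+ control implicates the plates, while poorer growth and deeper pink than the established mutant implicate your background.

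For evidence independent of color, run RT-qPCR for dg/dh transcripts, which should be far above the parent.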